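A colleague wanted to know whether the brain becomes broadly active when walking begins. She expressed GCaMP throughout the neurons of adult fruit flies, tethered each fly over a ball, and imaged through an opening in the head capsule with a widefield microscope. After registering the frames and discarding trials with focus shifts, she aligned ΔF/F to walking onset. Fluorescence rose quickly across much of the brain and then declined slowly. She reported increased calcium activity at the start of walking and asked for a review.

Hemoglobin absorbs both the blue light that excites GCaMP and the green light it emits, so a change in the blood along the light path changes image brightness. In mice imaged through cleared skull, running onset can produce a fast rise and slow decline even with calcium-insensitive GFP, and 405 nm correction may not remove it. Interpreting the rise there requires matched GFP mice.

These recordings, however, come from flies. Their brains receive oxygen through air-filled tracheae, and no vessels carrying red blood cells lie between the neurons and the objective. The source of the mouse artifact is absent, so she needs no hemodynamic correction.

Her ordinary analysis is appropriate. She should keep ΔF/F = (F − F0)/F0, with F0 taken from the still period before each bout, average the bouts within each fly, and calculate confidence intervals across flies. Brain movement is the usual concern in this preparation, and she has addressed it through registration and trial exclusion. She can go ahead and report increased calcium activity at walking onset.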